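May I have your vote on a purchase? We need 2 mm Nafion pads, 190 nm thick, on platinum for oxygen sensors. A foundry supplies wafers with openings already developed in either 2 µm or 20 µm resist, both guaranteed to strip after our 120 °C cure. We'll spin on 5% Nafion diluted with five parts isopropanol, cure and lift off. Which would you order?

Baked-on resist would ordinarily be the fear, but the guarantee covers both options. The choice turns on the fact that your film is laid down as a deep, dilute pool. Partitions in a pool can only divide it once they reach the surface. If that happens after flow has largely stopped, they probably end up under a single skin.

Your mixture is only about 0.3% polymer by volume, making 190 nm equivalent to some 60 µm of liquid. The 2 µm partitions would be covered almost to the end. Their comfortable-looking lead over the dry film could still leave you with pads plucked from the platinum.

Order the 20 µm wafers. Nafion liftoff is best started at 15–20 µm, near a hundred times the cured thickness, where the wells help keep pads apart during evaporation. This has worked at your millimetre scale, though how much thinner one can go is unknown. Cleave off a piece, spin at 750–1000 rpm for 3–10 seconds, cure for 20 minutes, and check the thickness and edges after liftoff. If polymer has carried over the walls, dilute further before coating the rest.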